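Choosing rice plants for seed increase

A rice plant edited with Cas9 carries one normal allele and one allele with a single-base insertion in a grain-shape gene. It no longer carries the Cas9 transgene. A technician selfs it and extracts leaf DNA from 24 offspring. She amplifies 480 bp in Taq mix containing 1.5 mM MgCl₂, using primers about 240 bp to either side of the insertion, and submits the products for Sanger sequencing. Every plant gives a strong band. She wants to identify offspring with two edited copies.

Single-base edits cause trouble when the genotype is inferred from whether a wild-type-specific primer yields a band. Taq can extend such a primer on an indel allele at 1.5 mM MgCl₂, disguising a homozygous mutant. Assays of that kind require a test of both higher annealing temperatures and magnesium near 0.8–1.0 mM. The successful remedy varies among laboratories and should be checked against known mutants.

Here, both primers bind far from the edit and match the two alleles equally. Every plant is supposed to give a band, and the genotype comes from the sequence between the primers. Standard PCR is therefore appropriate, and the traces are read in the usual way.

1. Confirm that each reaction gave a single product of the expected size and that the water control was blank.

2. Obtain traces from cleaned products of the offspring, the heterozygous parent and an unedited plant.

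3. Align each trace to the reference. Require clean peaks leading up to the edited position, and repeat any read that is noisy throughout.

4. Score a trace that continues as single peaks matching the reference as homozygous wild type.

5. Score a trace that becomes doubled from the insertion onward as heterozygous. The two alleles are one base out of register, as they should be in the parent.

6. Score a trace that contains the extra base and continues as single peaks as homozygous edited. Confirm these plants with a read from the opposite direction.

7. Translate the edited sequence to confirm the expected effect on the reading frame, then label the chosen plants and bag their panicles.

About a quarter of the offspring should be homozygous edited, although a family of 24 can depart noticeably from that proportion by chance. Those plants can go directly to seed increase.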